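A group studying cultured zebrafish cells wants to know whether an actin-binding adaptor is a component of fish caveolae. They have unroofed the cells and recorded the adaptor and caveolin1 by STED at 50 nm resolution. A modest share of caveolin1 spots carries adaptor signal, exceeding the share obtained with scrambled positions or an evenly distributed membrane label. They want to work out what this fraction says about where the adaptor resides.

Calling the adaptor caveolar now could assign it to the wrong structure. Caveolae often border clathrin coats, and blur carries signal across that border.

Let f be the fraction of caveolae near clathrin, and let N and F be the occupancies near and far from it. Then:

Total occupancy = fN + (1 − f)F.

A clathrin protein raises only N, whereas a caveolar protein also raises F. Either can total about 20%. Scrambling removes the adjacency and a uniform label ignores it, so neither control separates them.

The deciding quantity is therefore F, and measuring it requires clathrin as a third color in the same sample. Score every caveola for above-background adaptor within 75 nm of its center. Spillover reaches roughly one caveolar radius plus the resolution, so start by defining "far" as beyond 50 + 50 = 100 nm from a clathrin edge. This boundary is unvalidated, so try several.

Accept the adaptor if F exceeds both chance and a clathrin-associated reference such as dynamin2. Elevated N alone leaves the assignment unproven.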